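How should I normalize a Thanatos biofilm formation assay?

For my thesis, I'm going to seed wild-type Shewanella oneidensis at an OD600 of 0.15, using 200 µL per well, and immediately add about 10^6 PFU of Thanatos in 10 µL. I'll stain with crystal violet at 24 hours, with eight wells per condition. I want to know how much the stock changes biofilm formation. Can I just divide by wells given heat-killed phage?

Divide by wells given 10 µL of plain medium, and make the heat-killed phage a treatment in its own right.

With your strain and timing, expect live stock to raise biofilm by about half. Stock heated at 75°C for 60 minutes appears to raise it too, by an amount that isn't established. If both rise equally, their ratio suggests that nothing happened. If the heated wells rise more, a real increase looks like a decrease. The heated-stock result varies from lab to lab, so see what yours does.

Use eight wells each for live stock (P), heated stock (H) and medium (U), plus cell-free blanks. Dilute the two stocks identically, and make sure the heated one yields no plaques. Do three independent experiments, working out P/U and H/U from the blank-corrected means of each. Since P/H = (P/U)/(H/U), the second ratio tells you exactly how your original plan would shift the answer.

Put both ratios in the thesis. If H/U is always close to one, either baseline is acceptable. Otherwise, include P/H too and lead with P/U.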